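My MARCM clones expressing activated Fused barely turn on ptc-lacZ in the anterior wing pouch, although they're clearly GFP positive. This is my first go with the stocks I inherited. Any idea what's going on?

My first suspect is the stock, since GFP shows that Gal4 works but not that activated Fused is present. Look at the normal ptc-lacZ stripe first, and if that's faint too, repeat with fresh antibody overnight. Otherwise, try these in order:

1. Confirm the transgene by crossing the Fused stock to nub-Gal4 with ptc-lacZ, which should give ectopic anterior expression. If it doesn't, sequence the insert or get a verified stock.
2. Check that your scored larvae inherit it, as a balancer could be segregating unnoticed. Look for extra mutations on the FRT arm too.
3. Boost expression by allowing three to four days after heat shock for Gal80 to fade, or shifting to 29°C.

Compare clones far from the stripe with their neighbours, since a real response can be weaker than the stripe.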